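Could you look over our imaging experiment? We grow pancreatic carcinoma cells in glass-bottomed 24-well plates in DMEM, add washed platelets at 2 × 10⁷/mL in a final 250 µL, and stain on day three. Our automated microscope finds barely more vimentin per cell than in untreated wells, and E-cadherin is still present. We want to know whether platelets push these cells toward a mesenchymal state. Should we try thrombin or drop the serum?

First titrate EGTA into the medium, adding it immediately before the platelets. The calcium in DMEM can blunt induction, probably by letting platelets fire before they land, and that would affect staining just as it does RNA. Leave the serum for now, and skip thrombin, which bypasses activation by your tumor cells.

Set up fresh medium for final doses of 0, 1, 1.5, 2, 2.5 and 3.5 mM. In your volume, 5 µL of 100 mM stock gives 2 mM, about equal to the calcium. Pipette carefully, since going past 3 mM can cost you nearly the whole response. Support for these doses is limited, so let your own plate decide.

Give every dose a buffer well, a platelet well and a well with TGF-β at 20 ng/mL, all replicated. Feed with two volumes of fresh medium at 24 hours, then rinse and stain on day three. Keep the dose with the best platelet response that spares cell attachment and both controls.

Check whether untreated cells are already rich in vimentin, which would limit the fold change. E-cadherin can persist despite real induction. Avoid scoring junction appearance, because chelation itself can change it.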